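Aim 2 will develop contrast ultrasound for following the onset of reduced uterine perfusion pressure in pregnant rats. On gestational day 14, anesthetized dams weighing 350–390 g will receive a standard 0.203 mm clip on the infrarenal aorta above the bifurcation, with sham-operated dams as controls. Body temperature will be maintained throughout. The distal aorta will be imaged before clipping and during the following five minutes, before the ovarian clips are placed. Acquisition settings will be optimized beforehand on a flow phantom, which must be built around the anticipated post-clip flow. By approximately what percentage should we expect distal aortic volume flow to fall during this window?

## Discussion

Can I use the familiar figure of about 40%? That describes the reduction in uterine perfusion pressure in the established model. You need aortic volume flow in the first five minutes. I have no reason to assume they match.

What does the clip actually leave open? I estimate the aorta at roughly 1.5 mm across. The clip flattens it into a gap of 0.203 mm, and both walls must fit inside. Each wall is on the order of 0.1 mm thick, or somewhat less. That leaves a very thin slit. Flow through a slit scales roughly with the cube of its height, so the added resistance should be large. These dams are also heavier than the 200 to 250 g animals often used. A larger vessel with thicker walls makes the same clip more severe.

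Can the animal compensate? The downstream vessels will dilate, but that helps little when the clip supplies most of the resistance. Upstream pressure may rise, though not nearly enough. Collaterals will enlarge over hours to days, which helps explain the milder chronic picture. That remodelling cannot happen within five minutes.

Do the open ovarian arteries rescue the reading? They can support the uterus, but they do not restore forward flow through the clipped aorta. Could cooling or anesthesia dominate? Temperature is controlled, and the baseline and shams cover anesthesia.

I would expect a fall of about 90%, with a plausible range from 80% to nearly complete occlusion. I am fairly sure it will far exceed 40%. The exact number is an estimate from geometry and is sensitive to wall thickness. Build the phantom around 10% of baseline flow, adjustable down to almost zero. Confirm that setting with a flow probe in a few dams of this weight before fixing the acquisition settings.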